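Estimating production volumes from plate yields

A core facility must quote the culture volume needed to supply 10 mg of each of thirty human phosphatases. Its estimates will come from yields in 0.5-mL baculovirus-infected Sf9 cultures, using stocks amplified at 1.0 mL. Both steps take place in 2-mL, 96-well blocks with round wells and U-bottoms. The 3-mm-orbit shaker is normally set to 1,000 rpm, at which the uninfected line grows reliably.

Obtain these yields at about 1,200 rpm, and amplify the stocks at that speed too. The customary 1,000 rpm provides only about 70% as much acceleration. Healthy Sf9 tolerate this, but infection enlarges them, allowing them to settle and make yields, and hence quotations, unreliable.

Because evidence for the setting is limited, verify it with swollen, infected cells. Freshly stopped wells should contain no sediment, and resuspension should not raise the count in the upper liquid. Check representative yields against flasks, and only then divide 10 mg by each yield per liter.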